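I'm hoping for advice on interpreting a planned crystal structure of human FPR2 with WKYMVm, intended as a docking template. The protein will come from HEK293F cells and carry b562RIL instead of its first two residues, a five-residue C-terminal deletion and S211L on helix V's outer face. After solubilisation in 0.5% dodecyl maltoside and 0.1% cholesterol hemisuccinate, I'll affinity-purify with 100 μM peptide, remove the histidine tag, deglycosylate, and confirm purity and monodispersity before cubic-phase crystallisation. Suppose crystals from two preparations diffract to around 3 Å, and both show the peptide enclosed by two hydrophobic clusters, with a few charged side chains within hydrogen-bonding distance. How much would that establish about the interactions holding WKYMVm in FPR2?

The receptor begins as an engineered protein, so the first question is whether it retains the natural pocket. The fusion sits at the extreme N terminus, the short deletion is intracellular, and S211L faces the lipid. To mislead, one of these would have to rearrange a buried binding site. Modest shifts in stability or signalling are more plausible than a different pose, and comparing binding and activation with wild type would cover that possibility.

Through solubilisation and purification, the peptide could dissociate, but 100 μM is orders of magnitude above its usual nanomolar affinity. Even a hundredfold weakening in detergent without G protein would leave the site essentially full, provided peptide remains in the later buffers. Purification leaves aggregates behind, and crystallisation selects a conformation that packs well. Agreement between two preparations shows that this bound state is reproducible, although other states go unseen.

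More is lost when density becomes a list of interactions. At about 3 Å, the backbone and bulky tryptophan and tyrosine side chains should be placeable, but coordinates are uncertain by roughly a few tenths of an ångström, some rotamers are ambiguous, and most waters are invisible. Distance also says little about energy. A charged side chain gives up hydration to contact the peptide, so the same apparent hydrogen bond could contribute almost nothing or a hundredfold in affinity.

Given clear omit density, the result would establish the binding site, overall pose and hydrophobic enclosure, making it a reasonable docking template for similar agonists. It would identify likely polar contacts without showing how much each holds the peptide in place. Before any becomes a mandatory docking constraint, the charged residues and representative cluster residues should be mutated in the wild-type receptor, with binding and signalling measured against surface expression.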